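Antibody depletion is meant to reveal whether T cells help mice survive an infection. There are two main subsets, and removing either can lower survival even when removing both leaves it near normal. The mechanism is unknown; perhaps one subset does damage once freed from the other's restraint.

The general point for me is that a single removal measures two things at once: the absence of one component, and the behaviour of its companion without it.

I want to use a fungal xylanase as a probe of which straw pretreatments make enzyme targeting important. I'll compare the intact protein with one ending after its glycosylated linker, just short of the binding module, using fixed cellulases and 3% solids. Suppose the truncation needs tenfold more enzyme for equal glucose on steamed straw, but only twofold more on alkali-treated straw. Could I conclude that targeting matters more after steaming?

I would also be reading a single removal as a pure absence. The module is my depleted subset and the linker is the one left behind, with no shared mechanism implied. A leftover glycosylated linker can drag performance below the bare domain's, possibly by sticking nonspecifically. If steamed straw aggravated that, I'd mistake a linker penalty for a need for targeting. Labs differ on whether the penalty appears, so I must check each material.

I need the equivalent of the double depletion: a construct with neither module nor linker. I'll end it a few residues outside the final catalytic helix, since a tighter cut risks instability, and confirm that it melts well above assay temperature. Then I'll titrate all three by moles on both straws. Comparing the truncations will measure the linker's effect. Only if the bare-to-intact dose ratio is also larger on steamed straw will I say that the module, with its linker, matters more there.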